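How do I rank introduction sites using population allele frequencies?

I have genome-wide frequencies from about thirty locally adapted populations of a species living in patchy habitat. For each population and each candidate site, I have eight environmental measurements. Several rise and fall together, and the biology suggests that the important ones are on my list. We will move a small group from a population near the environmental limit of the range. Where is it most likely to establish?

Fit a separate latent factor mixed model (LFMM) for each variable, then combine the effect sizes in one matrix and compute the geometric genomic offset.

That choice matters most. With thirty populations, a model containing all eight variables cannot reliably apportion effects among those that covary. Its noisy coefficients can yield a worse ranking than plain environmental distance. Separate models double-count shared effects, but this tends to do less damage when the real drivers were measured.

1. Standardize each variable across your populations, and apply those means and standard deviations to the candidates.
2. Choose the number of latent factors, K, from a genetic principal component analysis.
3. Retain all SNPs that pass quality and frequency filters. Picking outliers first offers no dependable gain.
4. With frequencies in Y and environments in X, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in R's LEA package for each variable k.
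5. Bind the results into B, with L SNP rows and eight columns.
6. For each site's vector of differences from the source, d, calculate dᵀBᵀBd/L. Lower is better. Do not just add eight single-variable offsets, which loses the off-diagonal terms.
7. Build two comparison rankings, one from squared Euclidean distance and one from a joint fit of the environmental principal components covering about 95% of variance, with candidates projected onto them. Repeat everything with each population omitted, and report disagreements as uncertainty.

The last step matters because support for separate fitting comes only from simulation. If your variables turn out to be merely highly correlated proxies, consider the component approach instead. Truncating can lose causal information, but keeping every component just recreates the joint fit.

Expect weaker predictions if you switch to an environmentally central source. Offsets also ignore inbreeding depression and cannot be read as probabilities of success.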